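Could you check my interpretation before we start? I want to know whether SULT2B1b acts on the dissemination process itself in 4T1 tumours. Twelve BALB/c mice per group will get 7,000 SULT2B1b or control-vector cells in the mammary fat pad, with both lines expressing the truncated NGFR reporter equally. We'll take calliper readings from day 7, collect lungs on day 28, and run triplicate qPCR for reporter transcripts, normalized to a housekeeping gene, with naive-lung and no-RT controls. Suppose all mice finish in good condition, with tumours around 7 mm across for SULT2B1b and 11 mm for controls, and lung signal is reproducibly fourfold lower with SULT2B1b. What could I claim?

Equal reporter expression and your qPCR controls make the lung signal a reasonable measure of relative tumour burden, assuming expression stays comparable in vivo. However, that burden combines how many cells were available to leave the primary, how efficiently they spread, and how much they grew after arriving.

The difficulty is that collecting everything on day 28 compares very different primaries. For similarly shaped tumours, volume scales with diameter cubed, and (11/7)³ is about 3.9. The controls therefore have roughly four times as much primary tumour and four times as much lung signal, leaving essentially no difference per unit of tumour volume. Metastasis need not scale exactly with size, so this doesn't exclude an effect on dissemination, but slower growth alone could account for the whole result. The same growth disadvantage could also keep lung deposits smaller. Repeating the experiment would reproduce that ambiguity.

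To separate these explanations, add a comparison at matched primary size, ideally resecting at that size and collecting lungs after a fixed interval. Slower tumours will have had longer to shed cells, so use your calliper curves to account for cumulative tumour burden, or adjust the inocula in a pilot to make the curves overlap. Circulating tumour cell counts at matched size would address escape from the primary, while the number and size of lung foci would help distinguish seeding from outgrowth. Equal-dose tail-vein injections would test lung colonization separately.

From the present design, you could claim that SULT2B1b expression reduces primary tumour growth and day-28 lung metastatic burden. You could not claim that it acts on dissemination itself.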